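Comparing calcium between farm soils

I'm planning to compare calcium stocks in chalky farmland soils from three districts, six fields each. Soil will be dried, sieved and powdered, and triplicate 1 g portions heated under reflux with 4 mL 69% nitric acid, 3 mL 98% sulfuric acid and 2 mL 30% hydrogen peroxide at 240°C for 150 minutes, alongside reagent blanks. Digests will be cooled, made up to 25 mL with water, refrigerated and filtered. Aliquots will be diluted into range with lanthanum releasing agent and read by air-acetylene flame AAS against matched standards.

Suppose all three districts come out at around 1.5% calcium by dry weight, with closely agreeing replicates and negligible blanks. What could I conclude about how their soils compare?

Flame AAS measures only the calcium that reaches the filtrate, so the comparison depends on each soil's calcium staying dissolved as completely as that in the standards. Evaporation and contamination are minor concerns: calcium salts are involatile, reflux contains spray, and the blanks are negligible. Lanthanum and matched standards address interference in the flame, but cannot correct for anything lost earlier.

Precipitation is more serious. Three millilitres of concentrated sulfuric acid supplies about 55 mmol of sulfate, whereas even 1 g of pure chalk contains only 10 mmol of calcium. Dilution to 25 mL gives roughly 2 M sulfuric acid, in which calcium sulfate is sparingly soluble. As a rough estimate, the cold liquid can hold 2 g of calcium sulfate per litre, or 0.6 g of calcium. That is 15 mg per flask, equivalent to 1.5% of the soil, which is just the result obtained. A soil containing 20% calcium carbonate would supply 80 mg of calcium, and most of it would be discarded on the filter.

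This loss would not cancel between districts, because saturation imposes a ceiling instead of removing a constant fraction. Soils containing 4% and 20% calcium would give nearly the same reading, with excellent replication and clean blanks. Dilute standards never meet that ceiling, and diluting the samples after filtration comes too late.

The result therefore would not show that the districts are alike. It most likely reflects calcium sulfate saturation, indicating only that each has at least about 1.5% calcium. Digesting 0.25 g and 1 g portions in unchanged volumes would confirm this if the apparent percentage rose sharply at the smaller mass. The soils should be redigested without sulfuric acid, using nitric acid or aqua regia added cautiously, alongside a certified calcareous soil. Converting those concentrations to stocks also requires bulk density, sampling depth and stone content.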